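Picture a tube of tuberculosis cells in alkali at 95 degrees. Alkali pulls DNA strands apart, and the sequencing preparation needs them together, so you would expect failure. But precipitate that extract, clean it on beads, and it can sequence well. Nobody has established how enough DNA survives or re-forms.

Now take the thin protein sheets that support tissues, and dissolve them with collagenase for mass spectrometry. Surely you lose the collagen signal? Collagen IV stays among the strongest, probably thanks to end domains that the enzyme spares. The chemistry differs, but both times we reasoned correctly about the treatment and underestimated what would be left.

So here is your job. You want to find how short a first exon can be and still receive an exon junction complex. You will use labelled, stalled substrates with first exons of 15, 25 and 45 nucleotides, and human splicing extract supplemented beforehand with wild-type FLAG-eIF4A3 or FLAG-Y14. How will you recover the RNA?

You may want to rule out strong detergent, just as those workers might rule out alkali or distrust collagenase. Your counterpart to the resistant end domain is the assembled complex, and underestimating it has a cost. In gentle buffer, eIF4A3 brings down even the shortest substrate, probably through spliceosomal proteins, and you would set the minimum length too low.

No analogy gives you the next fact, so remember it. When eIF4A3 has closed on RNA and MAGOH–Y14 has locked it, the complex survives 1% Empigen BB without crosslinking. Even Y14, holding on indirectly, pulls down the RNA. Merely recruited eIF4A3 lets go. So split every reaction, and add Empigen to one half for binding and all washes. Use normal spliced mRNA as your positive control, and count an exon as loaded only if both baits recover it in Empigen.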